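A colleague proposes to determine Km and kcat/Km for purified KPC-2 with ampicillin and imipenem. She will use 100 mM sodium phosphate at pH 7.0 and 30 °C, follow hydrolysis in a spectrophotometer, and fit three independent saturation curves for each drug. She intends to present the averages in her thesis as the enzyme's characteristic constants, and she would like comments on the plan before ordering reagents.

Running every curve in one strong phosphate buffer is conventional, but it builds an inhibitor into every measurement. Phosphate inhibits KPC-2 competitively at pH 7, and her concentration is more than ten times the apparent Ki of about 7 mM. Both Km values will be inflated, making the enzyme seem less efficient. Replication cannot expose a bias that all the replicates share, and the Ki is too crude to correct it afterward.

The most valuable revision is to assay in 10 mM HEPES containing 150 mM NaCl and 0.1 mg/mL BSA, at pH 7.0. She should not just substitute 100 mM HEPES, which roughly triples the Km for cephalothin compared with 10 mM.

To see how her own two substrates respond, she should add replicated curves covering 10 to 100 mM buffer, at constant pH and with NaCl making up the ionic strength. Any trend in Km or kcat shows dependence on the mixture. I recommend going ahead in dilute HEPES, with the full composition printed beside the constants.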